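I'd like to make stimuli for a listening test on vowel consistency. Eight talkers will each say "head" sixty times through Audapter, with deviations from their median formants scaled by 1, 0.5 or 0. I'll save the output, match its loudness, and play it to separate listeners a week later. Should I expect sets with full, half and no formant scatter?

Bone conduction is the usual worry with altered speech, but your listeners won't be the ones talking.

I would question instead whether turning something down delivers the low level on the label. Controls often keep a floor of activity. The shortened yeast promoter GALL looks safe because its output is weak, yet before induction in raffinose it leaks more than its full-length parent.

Here the floor probably comes from imperfect tracking and filtering. Your sets would be more alike than intended, making listeners seem insensitive to consistency.

Expect gain 0 to leave something like half the measured deviation, going by one Audapter implementation. The 0.5 setting will probably reduce too little, although it is untested. Before recruiting listeners, track input and output formants with independent offline software, and divide mean output distance from the median by mean input distance, in cents. Pilot 0 first, and check that 1 gives a ratio near 1. Choose and label your sets by those ratios, accepting that a scatter-free set may be out of reach.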